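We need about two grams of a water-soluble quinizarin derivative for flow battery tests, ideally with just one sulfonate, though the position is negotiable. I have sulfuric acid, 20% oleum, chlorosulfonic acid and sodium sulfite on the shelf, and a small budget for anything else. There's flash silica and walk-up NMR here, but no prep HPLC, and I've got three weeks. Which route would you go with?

I'd use sodium sulfite, the classical route to sodium quinizarin-2-sulfonate, because it favors monosubstitution and needs no chromatography.

As a starting point, heat 500 mg of quinizarin in water at 90 to 100 °C with three to four equivalents of sulfite and an oxidant, following it by TLC. Copper(II) oxide is traditional, but try air or manganese dioxide first, since residual copper confuses electrochemistry. Filter hot, acidify in the hood because sulfur dioxide evolves, and salt out. Wash away quinizarin with dichloromethane, recrystallize, confirm by NMR and repeat on five grams.

If that stalls after a week, try oleum with boric acid. Before separating any mixture, stir the extracted, unneutralized crude in acetonitrile/hexane at room temperature for a few hours, checking by NMR. Sulfonation is reversible, so it may converge on one monosulfonic acid.

Check solubility in your actual electrolyte with the first crop. The sodium salt is only modestly soluble, and exchanging it to the free acid may help.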